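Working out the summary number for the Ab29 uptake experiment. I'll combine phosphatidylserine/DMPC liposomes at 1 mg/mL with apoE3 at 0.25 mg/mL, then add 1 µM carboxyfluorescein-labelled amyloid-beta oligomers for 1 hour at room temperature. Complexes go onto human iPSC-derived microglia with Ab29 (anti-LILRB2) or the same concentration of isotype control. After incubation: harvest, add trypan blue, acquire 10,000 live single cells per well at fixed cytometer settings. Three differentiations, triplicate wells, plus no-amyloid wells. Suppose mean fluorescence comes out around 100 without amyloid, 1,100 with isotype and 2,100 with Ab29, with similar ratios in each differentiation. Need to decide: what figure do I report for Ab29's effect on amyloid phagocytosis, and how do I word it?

The labelled amyloid can remain in the medium, stick to the cell surface or enter the cell. Material in the medium is largely discarded at harvest. Surface material meets trypan blue, which quenches accessible fluorescein efficiently. Some could escape, but at roughly 90% quenching, explaining the extra 1,000 units would require Ab29 to add about 10,000 units of surface amyloid. That is implausible for an antibody directed against an amyloid-binding receptor.

Once inside, carboxyfluorescein dims in acidic compartments, and degraded peptide can release its label. The signal therefore reflects retained fluorescence and undercounts total ingestion. These losses apply to both arms, however, and Ab29 would have to double the signal per ingested molecule to explain the result, which nothing here suggests.

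At the detector, the cells contribute about 100 units without any amyloid. Subtracting this gives 2,000 for Ab29 and 1,000 for isotype.

The figure to report is 2.0-fold, or a 100% increase, calculated within each differentiation and given with the spread across the three. Suitable wording is: "Ab29 increased microglial phagocytosis of amyloid-beta oligomer-lipoprotein complexes approximately twofold relative to isotype control, measured as background-subtracted, trypan-blue-resistant mean fluorescence (three differentiations)."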